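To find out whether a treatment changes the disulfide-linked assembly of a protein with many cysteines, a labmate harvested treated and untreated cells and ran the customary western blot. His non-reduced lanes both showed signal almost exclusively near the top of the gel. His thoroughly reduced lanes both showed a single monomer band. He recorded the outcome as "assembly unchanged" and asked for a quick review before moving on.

The blot cannot support that entry yet. A subunit runs as oligomer whether it is attached by one disulfide or by many, and it runs as monomer once all are broken. Samples with quite different crosslinking can therefore match at both extremes. The useful comparison lies in between, where sparsely attached subunits should have come loose while heavily attached ones remain.

He should repeat the work as follows.

1. Make new lysates with N-ethylmaleimide and no reductant, so that free thiols cannot pair during extraction. A concentration to try is 100 mM.
2. Divide each among SDS buffers giving 0, 1, 4, 10 and 30% final β-mercaptoethanol. This is the essential change. The exact series is untested, but the high end matters because 4%, usually considered ample, can leave a very cysteine-rich protein partly linked.
3. Match protein concentration, time in buffer and heating, such as ten minutes at 98°C, since all affect how far reduction proceeds.
4. Run treated beside untreated at each dose. Add a ladder, and separate the non-reduced pair from the others with a reductant-free negative control to buffer against diffusion. If space is short, keep intermediate doses ahead of replicates.
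5. Transfer everything, including the wells, and calculate oligomer/(monomer + dimer + oligomer) for each lane.
6. Select the dose where untreated cells show clear monomer and oligomer, then repeat at that dose with independent preparations.

Oligomer should give way to monomer as the dose climbs, and a real difference should keep its direction wherever both forms are measurable. The highest dose reports total expression only if the oligomers collapse. If blocking alone produces a measurable mixture without reductant, he can simply compare those lanes. Otherwise, he should report resistance to reduction, which reflects crosslinking indirectly and does not give the oligomer fraction inside cells.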